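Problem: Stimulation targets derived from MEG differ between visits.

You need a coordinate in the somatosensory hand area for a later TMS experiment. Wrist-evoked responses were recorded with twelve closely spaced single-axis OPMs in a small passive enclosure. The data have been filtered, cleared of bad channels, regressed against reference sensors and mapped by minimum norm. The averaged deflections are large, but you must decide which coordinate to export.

Such maps can arise when background fields survive reference regression and the inverse solution explains them as cortical currents. Large deflections therefore do not guarantee a reliable target.

After checking coregistration, try first-order homogeneous field correction. Form M = I − N pinv(N), where N contains the n sensors' unit orientations as rows. Multiply both data and lead field by M, recompute covariances, and invert at rank n − 3. Deflections may shrink by half while interference shrinks much more.

Decide between the corrected and original versions using the same trials and channels. Calculate sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation, with a 3 ms N20m window and a −200 to −100 ms baseline. Export corrected coordinates if SNR improves across participants and the peaks sit near the central sulcus. Reject targets where the lead-field norm is low.

The benefit is not established for every system. Weak interference, or nearly parallel sensors covering a single field lobe, can favour the original version.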